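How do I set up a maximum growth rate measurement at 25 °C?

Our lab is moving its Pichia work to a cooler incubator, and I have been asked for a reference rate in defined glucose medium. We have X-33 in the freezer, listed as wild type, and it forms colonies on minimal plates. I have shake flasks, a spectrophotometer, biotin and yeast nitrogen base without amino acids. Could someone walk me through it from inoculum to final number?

You need one more ingredient, L-histidine. Colonies on minimal plates show that a strain can grow unsupplemented, but they do not show that it grows at full speed. X-33 comes from the histidine auxotroph GS115 and has glycine in place of the conserved cysteine at His4 position 557. It grows slowly without histidine, so your shelf ingredients alone risk giving too low a maximum.

1. Decide what the number represents. For a wild-type reference, obtain Y-11430 (CBS7435). X-33 carries over 70 further mutations from GS115, so even its supplemented rate describes only X-33.

2. Prepare medium containing 5 g/L glucose, 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 0.4 mg/L biotin, and 100 mM potassium phosphate at pH 6.0.

3. Divide it into three portions and add filter-sterilized histidine to 0, 40 and 80 mg/L. The middle portion is your working medium. If you increase the sugar, scale the doses, allowing 0.5 g dry cells per gram of glucose and 10–15 mg histidine per gram of cells.

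4. Grow a preculture in each portion at 25 °C, so that supplemented flasks receive supplemented cells.

5. Inoculate three flasks of each matching medium to an OD600 near 0.1. Include Y-11430 if possible.

6. Read OD hourly, diluting samples into the instrument's linear range.

7. For each flask, take µ as the slope of ln(OD) against time, leaving out the lag and the final slowdown.

8. Keep the 40 mg/L result if 80 mg/L gives no increase. Otherwise, double the dose again.

9. Calculate the fractional bias, 1 − µ(without)/µ(with). There is no dependable correction factor to borrow for your conditions. The ancestor should barely respond, and any gap remaining between supplemented strains suggests effects of the other mutations.

10. Report the mean rate and its spread with the strain, temperature, medium and histidine concentration.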